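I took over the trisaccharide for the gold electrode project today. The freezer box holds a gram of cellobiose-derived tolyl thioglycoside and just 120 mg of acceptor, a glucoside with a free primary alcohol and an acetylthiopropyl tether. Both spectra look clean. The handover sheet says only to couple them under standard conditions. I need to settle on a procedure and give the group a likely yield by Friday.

I should activate the donor by itself and add the acceptor last. That tether is a thioester, and I cannot count on a thiophilic promoter ignoring it. If I read "standard" as mixing everything first, I could lose my acceptor for a trace of product. Merely swapping NIS/TfOH for p-TolSCl/AgOTf would not solve that, because the promoter must be spent before the tether meets it.

I'll dry the donor over sieves in dichloromethane, chill it to −78 °C, and add AgOTf (3 equivalents), followed by p-TolSCl (1.0, by microsyringe so that I don't overshoot). The color should vanish in seconds and the donor spot within about ten minutes. If either lingers, I'll stop and check my reagents. Otherwise I'll add acceptor (0.9), let the bath reach −20 °C over an hour, and quench with diisopropylethylamine on completion.

I can hope for roughly 70%, but I'll quote 50% for now. Attack at sulfur is only an inference, and my tether may behave differently. A 10 mg pilot, checked by MS and NMR, comes first.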